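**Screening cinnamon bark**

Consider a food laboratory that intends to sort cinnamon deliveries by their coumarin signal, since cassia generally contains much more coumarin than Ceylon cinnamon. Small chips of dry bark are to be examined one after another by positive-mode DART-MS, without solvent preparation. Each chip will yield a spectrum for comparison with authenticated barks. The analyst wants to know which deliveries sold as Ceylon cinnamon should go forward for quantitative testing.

The usual approach is to grip a chip in tweezers and expose it directly, which leaves nothing between a brittle sample and the inlet. Dried leaves handled this way suffer heat damage and shed particles into the instrument, and loose powders contaminate it too. Flaky bark should be treated like them. A fragment of cassia lodged in the interface could add coumarin to later spectra and cast suspicion on genuine deliveries.

Enclose the bark in a filter-paper cone, which prevents visible contamination from leaves and powders and costs very little.

1. Halve a 7 cm disc of 80 g/m² filter paper by folding, and fold it once more to form the cone.
2. Place the chip at the very tip and close the cone with a clamp. The amount used for dried leaf, 10 mg, is a reasonable start.
3. Fix the tip on the gas axis, preferably in a holder with a height stop, with source and inlet 3 cm apart.
4. Begin with the leaf conditions of 350 °C, a 50 V grid and helium at 3 L/min, acquiring for 30 s in positive mode. Temperatures above 400 °C or exposures over a minute may harm the paper and its contents.
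5. Measure an empty cone on either side of every chip, and inspect both bark and interface afterwards.
6. If coumarin persists in the blank, or residue or scorching is visible, clean the system and try a smaller chip or a lower temperature first.

Enclosure usually lowers signal-to-noise, with losses reaching about two-thirds for leaf and tablet ions. The authenticated barks must therefore be measured in cones as well, and any claim that coumarin is absent requires a more sensitive method. For sorting purposes, send a delivery for quantitative testing whenever it gives a cassia-like coumarin signal after a clean blank.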